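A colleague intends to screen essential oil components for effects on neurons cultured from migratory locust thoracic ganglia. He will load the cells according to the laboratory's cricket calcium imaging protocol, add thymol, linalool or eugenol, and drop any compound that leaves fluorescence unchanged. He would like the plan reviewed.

This screen risks discarding active compounds, because several common AM dyes fail in locust thoracic cultures. Try Cal-520 AM first, but validate it, since its success is established in antennal lobe cultures.

Compare sister dishes containing Cal-520, the cricket dye or no dye. After a session's duration, add vehicle, 10 µM carbachol, then 5 µM calcimycin in calcium-containing medium. Require diffuse fluorescence and both responses well above vehicle and dye-free controls. Retain the cricket dye only if it qualifies and finds about as many responders. Otherwise, adopt Cal-520 if it qualifies. Accept negative screening results only after a clear calcimycin response.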